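A mouse geneticist would ordinarily take an engineered protein to be working if its amount, location and pairing were normal. Yet changing two residues at a cleavage site can preserve all three while producing animals much like a full knockout. Possibly the structure is damaged, or a necessary cut is blocked. Either way, being correctly installed is an easier test than working.

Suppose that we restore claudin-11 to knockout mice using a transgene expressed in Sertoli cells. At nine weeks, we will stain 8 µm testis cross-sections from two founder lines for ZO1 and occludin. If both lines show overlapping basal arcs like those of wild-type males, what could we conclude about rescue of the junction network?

The arcs correspond to the engineered protein's reassuring location, while continuity, like that animal's health, demands more. Relying on them would overstate rescue. The particular difficulty here is geometric, since a mesh sliced edge-on gives dots and arcs whether whole or broken. Even unrescued claudin-11 knockouts retain basal ZO1 and occludin colocalization despite a fragmented network.

We could therefore conclude only that the proteins lie near the basement membrane. Any claim about organization requires a surface view:

1. Tease apart fresh tubules from transgenic, knockout and wild-type mice. Treat with 1 mg/ml collagenase for five minutes at room temperature.
2. Wash, then fix for five hours at 4°C in 1% paraformaldehyde in PBS with 2 mM CaCl₂.
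3. Permeabilize, block, stain for ZO1 and mount whole.
4. Project confocal stacks through the junctional layer, excluding the far wall.
5. Confirm that wild-type borders connect, then compare continuity across several regions per animal.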